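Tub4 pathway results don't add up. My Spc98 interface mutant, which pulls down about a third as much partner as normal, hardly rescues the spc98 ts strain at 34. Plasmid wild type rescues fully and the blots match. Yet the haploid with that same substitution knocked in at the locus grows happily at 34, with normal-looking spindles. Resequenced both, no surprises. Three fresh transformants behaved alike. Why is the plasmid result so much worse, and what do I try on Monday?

My best bet is competition from the ts protein, which the knock-in lacks. At 34 it may still bind partners and enter Tub4 complexes that then work badly. Wild type outcompetes it, but your weakened mutant can't, even though it binds well enough when alone. Matching blots wouldn't reveal this. Not every ts protein competes, since some are degraded or stop binding when warm, so test it for your allele.

Next comes background. The ts strain may carry a modifier that makes weak binding matter, or the knock-in may have a suppressor or extra chromosome that locus sequencing would miss. Less likely is the construct, if it has a tag or promoter the knock-in lacks.

On Monday, transform the knock-in and its wild-type parent with CEN plasmids carrying the ts allele, wild-type SPC98 or nothing. Recover at 25, then spot tenfold dilutions on selective plates at 25, 30, 34 and 37. If the ts allele selectively hurts the knock-in, that supports competition. If it needs cloning first, cross the knock-in to the ts strain meanwhile, with a wild-type cross alongside, though healthy diploids would be inconclusive.

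Your fallback is shuffling the existing plasmids into an spc98 deletion in the knock-in's parental background. Growth at 34 clears the construct and argues against a suppressor. If it fails, backcross the knock-in and look for sick mutant spores, and match the constructs. For now, I'd trust the knock-in more.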